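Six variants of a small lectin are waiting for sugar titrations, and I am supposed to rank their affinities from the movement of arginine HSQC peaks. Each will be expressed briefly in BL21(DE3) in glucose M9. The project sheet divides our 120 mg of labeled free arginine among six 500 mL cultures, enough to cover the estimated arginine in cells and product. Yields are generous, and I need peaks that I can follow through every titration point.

Arginine labeling in non-auxotrophic E. coli is sigmoidal in dose, staying low through about 40 mg/L and exceeding 85% at 80–120 mg/L. Budgeting by biomass and trusting feedback inhibition therefore undershoots. Our sheet gives just 40 mg/L, which risks peaks too faint to yield binding curves.

I will put each 20 mg portion into 200 mL instead, giving 100 mg/L. Because this behavior has not held in every lab, I will make one variant first and compare its methyl-normalized arginine peaks with those of unlabeled protein before committing the remaining label.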